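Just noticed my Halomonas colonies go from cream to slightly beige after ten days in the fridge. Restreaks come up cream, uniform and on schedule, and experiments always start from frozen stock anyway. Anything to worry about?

No, that sounds like normal ageing. Halomonas colonies often darken a little in storage as the cells age and the agar dries. Uniform cream restreaks that grow on schedule give you no reason to suspect contamination, and your experiments start from frozen stock anyway.

Carry on as you are. If you keep a working plate, store it sealed and upside down to slow drying, and replace it from the freezer every two to four weeks.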